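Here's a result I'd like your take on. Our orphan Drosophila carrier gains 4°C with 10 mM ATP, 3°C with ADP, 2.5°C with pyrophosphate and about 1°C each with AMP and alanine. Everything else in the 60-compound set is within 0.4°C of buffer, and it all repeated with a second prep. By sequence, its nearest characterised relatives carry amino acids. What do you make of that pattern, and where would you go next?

My best bet is that the protein is recognising the phosphate chain. The shifts roughly follow charge, and pyrophosphate does nearly as well as ADP without any nucleoside. Polyanions at 10 mM can stabilise a positively charged carrier without being transported, so I wouldn't reassign it yet. A nucleotide carrier remains possible, especially if the amino acid relatives are distant.

I'd go in this order:

- Compare ATP with GTP, CTP, tripolyphosphate and citrate at matched pH and sodium. Similar shifts suggest charge, while a base preference suggests recognition.
- Titrate ATP, ADP and pyrophosphate from 0.03 to 10 mM, with and without an extra 150 mM NaCl. Submillimolar effects that survive salt are encouraging. Include 1 mM EDTA alone to check for chelation.
- Compare L-alanine with D-alanine and glycine. Alanine fits the family, but it and glycine can add up to about 1°C to mitochondrial carriers that don't transport them. Run all the hits at 10 and 50 mM on a few carriers with unrelated substrates, in the same buffer and detergent, and favour those that shift yours alone.
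- Test labelled ATP, and alanine if it passes that check, for uptake into proteoliposomes preloaded with 5 to 10 mM of the same compound, alongside empty vesicles. If either works, swap the internal compound to find other substrates.

If only alanine moves, see whether ATP regulates its uptake. If neither does, test the relatives' substrates directly, since real substrates can give little shift. Neutralise your nucleotide stocks, as disodium ATP is acidic.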